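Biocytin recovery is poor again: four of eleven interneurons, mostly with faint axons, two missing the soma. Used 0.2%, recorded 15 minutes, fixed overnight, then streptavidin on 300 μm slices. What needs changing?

Faint axons suggest underfilling, while missing somata usually leave with the pipette.

1. Raise biocytin to 0.4 to 0.5%, recheck osmolarity, and fill for 25 to 30 minutes.
2. Withdraw slowly along the pipette axis until an outside-out patch forms, then allow 15 to 30 minutes in oxygenated ACSF for diffusion.
3. Keep the overnight fixation, but incubate in streptavidin at 1:500 with 0.3 to 0.5% Triton for 48 hours at 4 °C.
4. Choose cells at least 50 µm deep to preserve axons, and mount the recorded side towards the coverslip.

Check your existing slices first. Fading with distance from the soma suggests underfilling, whereas fading with depth suggests poor penetration or light scattering. If that persists, clear the slices or resection at 60 µm.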